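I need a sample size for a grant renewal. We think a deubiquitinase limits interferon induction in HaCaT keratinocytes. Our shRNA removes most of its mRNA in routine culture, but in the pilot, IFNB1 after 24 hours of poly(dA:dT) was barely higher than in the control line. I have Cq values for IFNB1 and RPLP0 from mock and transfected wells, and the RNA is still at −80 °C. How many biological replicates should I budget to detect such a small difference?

Hold the power calculation until you know whether the pilot still had a knockdown at harvest. A day of poly(dA:dT) can undo silencing at the mRNA level while leaving expression in the control line untouched. Your small effect could therefore reflect a small difference in the enzyme, which extra replicates would not repair.

1. Assay the deubiquitinase in the frozen RNA from all four groups, and subtract the RPLP0 Cq to give ΔCq.
2. Find residual expression, R = 2^−(ΔCq_knockdown − ΔCq_control), for the mock pair and again for the transfected pair. Test the line-by-treatment interaction on ΔCq.
3. If R climbs substantially, budget for a knockout or a selective inhibitor, and size the study from a fresh pilot with that tool. Include overexpression, which should reduce IFNB1 if you are right.
4. If R stays low, confirm that the protein remains depleted and the response is unsaturated. Then power for the smallest effect that would matter biologically.

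The evidence for this recovery is slim and does not extend to protein, so include an immunoblot time course either way.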